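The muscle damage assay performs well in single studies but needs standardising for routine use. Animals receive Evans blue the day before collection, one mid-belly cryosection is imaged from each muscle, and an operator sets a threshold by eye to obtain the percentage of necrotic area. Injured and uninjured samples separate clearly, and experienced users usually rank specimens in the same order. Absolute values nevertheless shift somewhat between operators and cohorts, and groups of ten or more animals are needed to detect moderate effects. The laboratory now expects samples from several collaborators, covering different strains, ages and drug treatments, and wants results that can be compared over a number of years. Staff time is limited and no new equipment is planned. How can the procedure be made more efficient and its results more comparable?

Replace thresholding by eye with a fixed, automated analysis, then spend the time saved on sampling more of each muscle.

1. Standardise labelling. A usual dose is 1% Evans blue at 10 µL/g intraperitoneally, 24 hours before collection. Fix the injury-to-collection interval too.
2. Cut 8 to 10 µm sections at three defined levels and mount them on one slide, since damage varies along the muscle.
3. Image whole sections with fixed, nonsaturating settings.
4. Use one Fiji or QuPath script, with a threshold rule based on dye-injected, uninjured muscle. Validate it against about 20 archived images scored by experienced users, then lock it. Operators need only check overlays, blinded, for folds and edge artefacts.
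5. Include sections from banked reference muscles in each batch to reveal drift, overlapping old and new blocks before they run out.
6. Require concurrent controls matched for strain, age and sex. Report both absolute area and the effect relative to controls, with one value per animal.

Report the result as Evans blue positive area, because reversibly leaky fibres also label. For mutations or drugs that might alter vascular or membrane permeability, confirm necrosis on adjacent H&E sections, since leakiness could inflate one group's score. If labelling extends beyond the infiltrated lesion, score positive fibres with normal size and shape, peripheral nuclei and no surrounding infiltrate separately as leaky. Their survival is uncertain, so check muscles collected a few days later: survivors stay full-sized with peripheral nuclei, while replacements are small and centrally nucleated.

Pilot this on existing blocks before reducing group sizes, as variation between animals may still dominate. Archive raw images so that all years can be reanalysed together.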